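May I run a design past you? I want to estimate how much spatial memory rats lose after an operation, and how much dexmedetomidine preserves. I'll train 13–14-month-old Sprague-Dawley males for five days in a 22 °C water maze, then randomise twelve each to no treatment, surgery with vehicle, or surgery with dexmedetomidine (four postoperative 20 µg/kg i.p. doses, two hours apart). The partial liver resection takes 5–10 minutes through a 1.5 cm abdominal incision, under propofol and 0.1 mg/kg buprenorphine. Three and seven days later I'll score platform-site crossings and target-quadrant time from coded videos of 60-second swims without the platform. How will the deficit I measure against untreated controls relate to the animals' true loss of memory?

A probe trial measures memory through swimming, so the first question is whether a sore or sedated rat could look forgetful. Swimming 20% slower would cut crossings by roughly 20% with memory intact, but would affect quadrant time much less. Propofol, buprenorphine and dexmedetomidine should have worn off by day three, and a brief operation through a small incision is unlikely to hinder a one-minute swim much by then. Speed and floating, scored from the same videos, can confirm this.

The second question is extinction, since the first probe teaches that the platform is gone. All groups receive that lesson, and one minute is small against five days of training. It may narrow the day-seven gap, but would erase it only if controls approached the chance level of 25% quadrant time.

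The measured deficit should therefore be a fair reflection of lost spatial retention or retrieval beyond normal forgetting, most clearly in day-three quadrant time above chance. Crossings will be noisier, and a smaller day-seven gap need not be entirely recovery. The comparison with untreated rats estimates the effect of the whole operation, including anaesthesia and analgesia, while dexmedetomidine versus vehicle estimates how much is preserved.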